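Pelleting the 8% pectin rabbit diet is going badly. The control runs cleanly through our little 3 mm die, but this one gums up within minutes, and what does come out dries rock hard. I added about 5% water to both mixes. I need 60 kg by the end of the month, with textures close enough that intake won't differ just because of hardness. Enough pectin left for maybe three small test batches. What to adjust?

Cut the water first, because pectin turns it into a glue that dries hard. Try these in order, stopping when one works:

1. Add no water, increasing to 1 to 2% only if the pellets crumble. Mist it in just before pelleting.
2. If it gums as the die warms, feed slowly in short runs, staying below roughly 50 to 60°C. Precoat the pectin with the formula's oil.
3. If it still binds, use a thinner 3 mm die to reduce compression.

Use about 1 kg per test and run long enough to reach working temperature. Failing that, ask a specialist diet manufacturer now, given your deadline.

Dry both diets to equal moisture, crush test 20 pellets of each the next day, and match hardness by adjusting the control's water, which costs no pectin.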